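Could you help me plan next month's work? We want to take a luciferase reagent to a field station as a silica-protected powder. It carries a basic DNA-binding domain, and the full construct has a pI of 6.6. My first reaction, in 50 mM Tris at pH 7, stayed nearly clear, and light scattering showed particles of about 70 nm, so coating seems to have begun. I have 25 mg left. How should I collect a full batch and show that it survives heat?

Readings like yours arise when silica particles begin growing and then stall, as can happen in Tris with a near-neutral protein. The construct as a whole probably attracts anionic silica too weakly, despite its basic domain. Your particles are about a tenth of the usual filter's rating, so a full batch could vanish into the filtrate.

I would first replace the Tris completely with 50 mM glycine at pH 7.4 and add no salts. Near-total capture is possible that way, although you must watch the pH because glycine scarcely buffers there. Resist using magnesium, which can bring down precipitate and leave most of your enzyme behind.

Glycine's track record is short, so spend 3 mg checking it. Make three 1 mL reactions at 1 mg/mL, using glycine, Tris and, as a reserve option, Tris with 20 mM calcium chloride. Run each without protein too. Introduce prehydrolysed tetraethyl orthosilicate at 1:50, spin an hour later at 14,500 × g and wash with water. From assays of the liquids, work out 1 − (protein mass in supernatant and wash)/(input mass).

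Take the highest-capture condition forward with the remaining 22 mg. Harvest on 0.7 μm glass fibre, measure protein in the filtrate, wash, and allow 24–48 hours for drying. Plan on roughly 55–77 mg of powder.

To retrieve the enzyme, combine equal volumes of 50 mM Tris at pH 7 and 190 mM sodium fluoride at pH 2.9, observing hydrofluoric acid precautions. Use 1 mL per milligram of powder for one hour, followed by buffer exchange. Anticipate about 0.27 mg of protein from each milligram, and compare actual recovery with what went in.

For heat tolerance, hold samples of powder and untreated solution at 37 °C for a week, and others at 95 °C for 2.5 hours. With unstressed enzyme as your reference, examine SDS-PAGE, circular dichroism, light scattering and luminescence.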